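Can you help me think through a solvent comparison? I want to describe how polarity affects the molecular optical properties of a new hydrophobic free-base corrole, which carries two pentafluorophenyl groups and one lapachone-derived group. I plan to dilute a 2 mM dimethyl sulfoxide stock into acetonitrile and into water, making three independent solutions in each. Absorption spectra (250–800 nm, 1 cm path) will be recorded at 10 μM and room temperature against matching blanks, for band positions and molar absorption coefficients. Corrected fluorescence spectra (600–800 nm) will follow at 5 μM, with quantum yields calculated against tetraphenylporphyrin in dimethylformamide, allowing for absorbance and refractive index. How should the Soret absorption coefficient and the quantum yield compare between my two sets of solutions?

Expect a lower apparent Soret coefficient, a broader and possibly shifted band, and a much lower quantum yield in water, mainly from aggregation.

At 5–10 μM, stacking should be negligible in acetonitrile, which dissolves such corroles well. Your aqueous samples, however, contain only 0.25–0.5% dimethyl sulfoxide, far too little to keep this hydrophobic macrocycle monomeric. Aggregation flattens absorption, scatters light and usually quenches emission. Blanks and refractive-index corrections cannot remove that, so the difference would not measure polarity's effect on individual molecules.

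Instead, compare solvents that dissolve it, such as toluene, dichloromethane and acetonitrile, checking that band shapes survive dilution and watching for corrole deprotonation in the more polar ones.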